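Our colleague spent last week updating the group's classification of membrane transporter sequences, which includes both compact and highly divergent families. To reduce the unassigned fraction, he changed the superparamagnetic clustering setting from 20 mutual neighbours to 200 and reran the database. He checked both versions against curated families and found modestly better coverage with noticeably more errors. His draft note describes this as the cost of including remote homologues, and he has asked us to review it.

In a mutual nearest-neighbour graph, a higher K adds edges to well-clustered sequences as well as to isolated ones. Established assignments can therefore worsen enough to explain most new errors, although the remote homologues are mostly placed properly. This pattern has had little testing, and his totals cannot confirm or exclude it.

He should tabulate errors in both versions for retained, newly clustered and dropped transporters. The net increase is the retained group's change, plus the new group's errors, less the dropped group's previous errors. Only the middle term supports his explanation.

If retained transporters have suffered, we recommend successive rounds at K=2, 6, 20, 64 and all neighbours. In each, he should scan temperature and fix the membership of clusters that melt without forming multiple subclusters of at least three sequences. Only unassigned sequences and each cluster's most central member, judged by summed distance, go forward. Representatives keep their original assignments for scoring.

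Since this also preserves early misplacements, he should compare every round with fixed-K results and finish when the additions are no longer accurate enough.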